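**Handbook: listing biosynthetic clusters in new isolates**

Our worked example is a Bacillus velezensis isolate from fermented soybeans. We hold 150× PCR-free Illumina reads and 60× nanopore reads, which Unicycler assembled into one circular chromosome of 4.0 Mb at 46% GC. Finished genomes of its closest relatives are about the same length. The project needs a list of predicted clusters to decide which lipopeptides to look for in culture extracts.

The GC content of 46% is the detail that decides this case, because Illumina libraries generally cover such DNA well.

Unicycler builds its graph from short reads and uses long reads mainly to resolve it. At extreme GC, poorly represented regions can therefore stay missing, however deep the PCR-free library or ample the long reads. Losses can pass a tenth of the genome above 70% GC, though hybrids can be nearly whole from 30% to 68%. For an extreme genome, we would assemble the long reads separately, polish where needed and compare nucleotide sequences before claiming any absence. This isolate has moderate GC, so use the existing assembly.

1. **Run routine quality checks.** Map both read sets back and look for even depth and contamination. Results with hybrids vary between labs, so confirm that nearly all good long reads align to yours.
2. **Annotate the assembly with antiSMASH.** Record the version and settings, because both affect which clusters are called.
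3. **Inspect the cluster boundaries.** A split cluster can be counted twice, and two neighbours can be merged into one call.
4. **Align each cluster to its counterpart in a finished relative.** Use nucleotide alignment, because frameshifts can conceal protein similarity.
5. **Write the list and name the assembler.** Describe any expected cluster without a match as "not detected in this assembly". Even a good hybrid can mishandle a repetitive region, and this project needs no stronger claim.
6. **Choose extraction targets from the intact lipopeptide clusters.** Their presence shows what the strain may be able to make, and the extracts will show what it produces under your conditions.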